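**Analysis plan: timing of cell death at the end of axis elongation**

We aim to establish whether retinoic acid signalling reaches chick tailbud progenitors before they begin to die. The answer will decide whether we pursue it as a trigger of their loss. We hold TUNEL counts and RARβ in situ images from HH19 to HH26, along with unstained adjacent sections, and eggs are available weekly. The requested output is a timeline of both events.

Date the onset of signalling from Crabp2 staining on the spare sections. RARβ underreports retinoic acid activity in the late tailbud, however well it stains the trunk, so using it could make us dismiss a real trigger. Crabp2, which has DR1/DR2 response elements instead of DR5, reveals that activity.

Before building the timeline, we will culture HH19-22 tailbuds for 24 hours with RAR and RXR antagonists (5 µM) or vehicle, develop the stains together, and require Crabp2 to fall. We will then align its onset with TUNEL counts, region by region.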